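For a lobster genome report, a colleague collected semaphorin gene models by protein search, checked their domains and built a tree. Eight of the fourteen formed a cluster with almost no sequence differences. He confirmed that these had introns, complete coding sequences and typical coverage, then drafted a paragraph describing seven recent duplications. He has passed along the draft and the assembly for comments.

The seven duplications are not yet established. One semaphorin gene carried by eight copies of a large endogenous DNA virus would pass every check he made. He should compare the surrounding sequence, build any shared region outward to its termini, and look within it for viral polymerase, capsid and envelope genes. Dividing the unit's total nonoverlapping matched length in the assembly by its own length estimates its copy number. If it is viral, occurs about eight times and contains all eight genes, he should report those separately, leaving six host candidates.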